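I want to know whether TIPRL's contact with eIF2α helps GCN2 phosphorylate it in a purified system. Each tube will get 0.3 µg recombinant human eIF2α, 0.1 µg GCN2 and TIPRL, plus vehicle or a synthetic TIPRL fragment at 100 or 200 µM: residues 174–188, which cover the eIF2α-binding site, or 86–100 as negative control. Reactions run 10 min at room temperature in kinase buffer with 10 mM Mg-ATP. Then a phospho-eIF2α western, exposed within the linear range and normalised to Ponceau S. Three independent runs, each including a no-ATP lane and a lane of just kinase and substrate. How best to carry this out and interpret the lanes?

Let's put rough amounts on the board, assuming 20 µL. We have 8 pmol eIF2α (0.4 µM), 0.5 pmol GCN2 and 200 nmol ATP, so ATP cannot run out. Peptide exceeds substrate by 250- to 500-fold, which is reasonable for a short fragment competing with a folded protein.

Could the substrate run out and hide stimulation? That takes about sixteen turnovers per kinase in ten minutes. An active preparation could manage it, but GCN2 at room temperature without an added activator is usually sluggish. Ten minutes is a sensible start, which we can confirm by sampling at 2, 5, 10 and 20 minutes with TIPRL present.

Could the peptide inhibit GCN2 or cover Ser51 directly? The control fragment addresses general peptide effects, though not sequence-specific ones. Masking seems less likely than competition, since a TIPRL segment covering Ser51 would make the parent protein an inhibitor too. Adding each peptide at 200 µM without TIPRL settles this cheaply.

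We can therefore run the plan with those extra lanes. We preincubate eIF2α with pH-matched peptide, add TIPRL at a fixed, roughly equimolar amount, add GCN2, start with Mg-ATP and stop in SDS buffer at matched times. Ponceau will be faint at 0.3 µg, so we use total eIF2α if it cannot be quantified. The no-ATP lane gives background, and kinase plus substrate gives baseline. If contact helps, TIPRL raises the signal, 174–188 returns it dose-dependently towards baseline, and 86–100 does nothing. Comparable inhibition without TIPRL would instead indicate direct interference, while stimulation resistant to both peptides would leave the contact's role unproven.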